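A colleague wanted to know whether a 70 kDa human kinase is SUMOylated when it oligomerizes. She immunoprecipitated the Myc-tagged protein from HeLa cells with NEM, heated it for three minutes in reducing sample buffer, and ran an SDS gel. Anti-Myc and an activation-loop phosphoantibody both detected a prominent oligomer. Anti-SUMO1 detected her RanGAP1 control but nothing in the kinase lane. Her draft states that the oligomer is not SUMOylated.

Dissociate the oligomer and probe its monomers before keeping that sentence. SDS-resistant assemblies can hide SUMO while displaying other epitopes, and none of her controls excludes this. She should incubate equal bead portions in reducing 2× SDS loading buffer for increasing times, perhaps up to an hour at 95°C, since conditions must be found empirically. The right treatment is the mildest that removes nearly all oligomer while monomer accumulates. Beside her original preparation, a newly visible SUMO1 band matching a Myc band around 85–90 kDa would suggest the modification had been concealed.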